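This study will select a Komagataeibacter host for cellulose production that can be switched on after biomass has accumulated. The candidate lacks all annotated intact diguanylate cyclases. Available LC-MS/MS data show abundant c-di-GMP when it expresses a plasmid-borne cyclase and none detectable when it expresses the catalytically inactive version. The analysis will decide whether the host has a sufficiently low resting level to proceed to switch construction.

Host approval will depend on a new measurement of the candidate carrying empty vector. The existing nondetect cannot establish the resting level, because inactive cyclase may suppress a pool that would otherwise approach wild type. A host approved on that basis could make cellulose with its switch off. Published support is sparse and inconsistent, so we will test for suppression directly.

We will measure c-di-GMP and cellulose in the candidate carrying empty, active and inactive plasmids, and in wild type carrying empty plasmid. Induction, antibiotics and harvest phase will be matched. Subtracting the candidate's empty-vector value from each add-back will give that protein's net effect.

If the empty-vector candidate retains c-di-GMP, we will search cyclase pseudogenes for catalytic domains preserved beyond a stop or frameshift. Those that raise c-di-GMP when expressed will be deleted, and each new strain will be compared with its immediate parent.

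A host will advance if empty-vector cultures show negligible cellulose and no detectable c-di-GMP throughout growth, with an independent reporter in agreement. We will state the detection limit.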